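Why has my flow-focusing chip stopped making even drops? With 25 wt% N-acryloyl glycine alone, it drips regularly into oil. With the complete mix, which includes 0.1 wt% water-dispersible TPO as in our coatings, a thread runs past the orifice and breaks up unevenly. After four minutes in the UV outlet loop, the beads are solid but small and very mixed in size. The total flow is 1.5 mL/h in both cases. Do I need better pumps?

The giveaway is that the thread appears only with the "water-dispersible" TPO. Check its label, because such powders can be 95% surfactant. Surfactant reduces interfacial tension, which sits in the denominator of both the capillary and Weber numbers, so unchanged pump settings can now produce a jet. New pumps would not fix that, and a coating would never show it.

Try 0.001 wt% of the whole powder. Make a stock of 10 mg in 10 g of water and include 50 mg in every 5 g of mix. Confirm that a film still gels, and keep your monomer at 25 wt%, near pH 3, because dilute solutions set far more slowly.

Your loop also needs to grow. Illuminated volume equals total flow times exposure, so 20 minutes takes 0.5 mL, five times what you have. Go longer if FTIR shows leftover monomer.

The surfactant explanation is an inference, and the highest safe loading is unknown. You can test the fix at your current flows: look for dripping to return and a CV under 10% across roughly 100 beads.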